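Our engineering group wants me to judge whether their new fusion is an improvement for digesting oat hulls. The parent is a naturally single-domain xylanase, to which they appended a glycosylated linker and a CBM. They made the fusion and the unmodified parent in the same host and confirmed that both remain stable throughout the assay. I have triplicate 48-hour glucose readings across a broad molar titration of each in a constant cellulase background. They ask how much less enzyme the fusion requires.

Could the reference enzyme be unfairly weak? That is a risk when someone makes the reference by removing a CBM and leaving its glycosylated linker dangling. Support for such a handicap is uneven, so with that design I would test a bare domain alongside it. Here the reference is a natural single-domain protein that has never had a linker. The direct comparison is fair, and no further construct is needed to answer the request.

I will plot glucose against molar dose and find how much of each enzyme reaches a common yield. The improvement factor is parent dose divided by fusion dose, with values above one favoring the fusion. I will repeat the calculation at a few yields away from the plateau and use the triplicates to estimate intervals.

Any gain belongs to the whole addition, linker and module together. Because the fusion is heavier, I will also convert the doses to protein mass. My conclusion will apply to oat hulls at this solids content.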